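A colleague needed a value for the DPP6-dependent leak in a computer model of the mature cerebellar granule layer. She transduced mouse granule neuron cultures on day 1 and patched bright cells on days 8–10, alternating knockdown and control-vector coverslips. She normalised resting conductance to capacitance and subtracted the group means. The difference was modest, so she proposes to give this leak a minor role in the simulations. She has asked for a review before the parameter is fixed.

The parameter should wait for recordings at days 14–18 after plating. Her neurons were at an age when their electrical properties are still changing. They settle at around two weeks, and DPP6 knockdown then has a much larger effect on conductance. Alternating coverslips protected her against drift, and normalising allowed for cell size, but neither recovers an effect that has yet to appear. The model would probably inherit too small a leak.

She cannot simply scale the value up. The age dependence is known only qualitatively, from one laboratory, and longer exposure to the hairpin may contribute to it. She should repeat the measurement as follows.

First, she should arrange feeding and spare coverslips so that cultures stay healthy through day 18, adding preparations if cells are scarce.

Second, she should establish that control-vector cells are mature. With sodium channel blockers omitted, current steps should evoke strong repetitive firing, and resting potential and input resistance should be level from day to day. If she has never taken this protocol that far, a pilot of both groups around days 10, 14 and 18 will let her fix the window beforehand.

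Third, she should keep alternating conditions within that window, obtain G = ΔI/ΔV from small steps near rest, and note capacitance, resting potential and threshold current.

Fourth, she should verify that knockdown cells are depolarised, have higher input resistance and need much less current to fire, with capacitance unchanged. Some conductance will remain, and she should estimate that floor from her own cells.

Finally, she should test whether the lost current is TASK-3-like. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential, and knockdown should abolish the resting conductance's response to pH 6.0, zinc or muscarine. Acid also blocks sodium channels, so its effect must be read from conductance. A hairpin-resistant DPP6 should rescue the resting properties.

The difference between mature groups can then go into the model.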